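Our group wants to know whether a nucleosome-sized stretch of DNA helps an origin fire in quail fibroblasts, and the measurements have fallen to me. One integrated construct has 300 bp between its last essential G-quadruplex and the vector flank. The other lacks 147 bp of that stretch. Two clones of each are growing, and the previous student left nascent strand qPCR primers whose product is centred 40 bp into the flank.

Sketching the maps shows me a problem. That product lies 340 bp from the motif in one construct and 193 bp in the other. An amplicon reports where it sits on the nascent strand peak as well as how tall the peak is. If the deletion halved firing, the closer position might roughly cancel the loss, and I would call the stretch unimportant.

So I will hold the distance at 340 bp, measured from the motif's 3′ end along the G-rich strand to the amplicon midpoint. The deletion leaves 153 bp, which puts its new insert-specific amplicon 340 − 153 = 187 bp into the flank, within about 20 bp.

Genomic DNA from each line will calibrate the pairs. A strong endogenous origin in each preparation, corrected for copy number, will be my reference, and a site about 5 kb away will give background.

Little is known about how large this bias is in quail, so I will profile several matched distances in all four clones. If the deletion moves or spreads initiation, I will report that and avoid a single ratio.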